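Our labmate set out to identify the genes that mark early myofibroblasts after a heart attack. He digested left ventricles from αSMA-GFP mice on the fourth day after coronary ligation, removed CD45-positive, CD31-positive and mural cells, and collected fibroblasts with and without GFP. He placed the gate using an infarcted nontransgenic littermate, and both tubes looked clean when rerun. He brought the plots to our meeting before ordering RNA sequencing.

Stain the GFP-negative fraction for αSMA protein before sequencing anything. This early, expect the reporter to overlook about four-fifths of αSMA-positive cells, even though nearly nine-tenths of green cells are genuine. If half his fibroblasts express αSMA, close to half the negative tube will be myofibroblasts, flattening the differences he wants. The littermate only defines background fluorescence, and rerunning the tubes only tests the sorter. Reporter delay is the likely cause, though it has not been followed directly.

If staining confirms the mixture, he should repeat the sort on the protein. He should apply a fixable viability dye and surface antibodies, fix and permeabilize under RNA-preserving conditions, and stain αSMA with RNase inhibitors present. He can then collect antibody-positive fibroblasts against those lacking both antibody signal and GFP. This requires an RNA quality pilot, fixation-compatible extraction and libraries, and an Acta2 check on both fractions.

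Alternatively, he could validate day 10, when agreement exceeds 90% both ways, and study that later stage. His present tubes compare reporter-positive cells with a mixed population.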